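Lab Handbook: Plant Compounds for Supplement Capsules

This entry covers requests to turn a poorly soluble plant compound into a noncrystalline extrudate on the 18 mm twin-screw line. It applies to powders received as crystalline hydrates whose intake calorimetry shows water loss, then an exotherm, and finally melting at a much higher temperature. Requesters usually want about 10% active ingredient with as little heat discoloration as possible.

1. Locate dehydration and recrystallization for each lot, because preparation affects whether a disordered state lies between them.
2. Melt polymer and plasticizer alone through two upstream kneading blocks. Never preblend the compound, which can dehydrate and recrystallize before the polymer can dissolve it. This separation matters most.
3. Cool everything from the second port onward into the dehydration range, keeping the measured melt below recrystallization so that the disorder lasts. Plasticize to roughly 1,000–10,000 Pa·s, since released water cannot be relied on to soften the melt.
4. Feed the hydrate at that port at dry throughput × active fraction / (1 − hydrate water fraction). Do not predry it, because anhydrous crystals act as seeds.
5. Put a 90° kneading block directly after the port, since unmixed particles recrystallize even in cool polymer. Start at 6 g/min and 200 rpm, allowing about a minute to the die.
6. Repeat with anhydrous compound and compare under polarized light, because the benefit is unproven for plant compounds. Address leftover crystals with earlier, stronger mixing or lower loading first.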